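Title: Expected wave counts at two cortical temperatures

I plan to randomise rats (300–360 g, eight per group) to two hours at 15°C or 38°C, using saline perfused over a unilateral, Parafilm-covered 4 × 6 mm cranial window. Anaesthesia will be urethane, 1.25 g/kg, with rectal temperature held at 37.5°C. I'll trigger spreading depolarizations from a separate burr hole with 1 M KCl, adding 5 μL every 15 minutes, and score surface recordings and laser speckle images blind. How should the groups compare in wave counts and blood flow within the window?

Repeated 1 M KCl is a strong stimulus that should generate recurrent depolarizations under urethane. Cooling to 15°C slows transmitter release, propagation and the pumping that restores ion gradients. Cooled cortex should therefore stay refractory longer, and some waves arriving from the burr hole should fail to cross it.

One concern is that the trigger and the recorded tissue need not share a temperature. The separate burr hole and deeper cortex will be warmer than the cooled surface, so waves may continue to start normally and travel around the window. To erase the group difference, however, the recorded cortex would have to remain nearly warm. Thin Parafilm offers little insulation against continuous perfusion, and rat cortex is only about 2 mm thick, so substantial cooling is likely. The count describes waves reaching the window, without establishing how many were initiated.

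A second concern is that measurement errors may differ between temperatures. Cooling suppresses background electrical activity, making further depression harder to see, but the slow potential shift of several millivolts should remain detectable with DC-capable recording. Cooling also lowers resting flow, so percentage responses calculated against each group's own treated baseline have different denominators. This could distort the apparent size of hyperaemia, although it would not reverse the fall in resting flow. Referencing speckle values to each rat's baseline before the temperature change avoids it.

The 15°C group should show clearly fewer waves within the window, possibly very few, with those that enter travelling more slowly and lasting longer. Flow between waves should be lower, with less frequent and slower hyperaemic responses. The 38°C group should show repeated waves, roughly one every five to fifteen minutes, each typically accompanied by a transient rise in flow.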